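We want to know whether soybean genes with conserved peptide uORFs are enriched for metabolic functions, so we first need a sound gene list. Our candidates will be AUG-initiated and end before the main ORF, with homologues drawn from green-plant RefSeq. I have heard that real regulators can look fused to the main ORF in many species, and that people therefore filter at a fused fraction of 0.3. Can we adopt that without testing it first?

Yes, it is a reasonable default for these candidates. It retains known plant regulatory families, although it has not been shown to be superior to other filters. You need no bench trial, but records change, so on a new RefSeq release confirm that the known regulators survive your run.

For each candidate, gather ten or more homologous transcripts whose largest ORF matches the soybean main ORF in frame. Divide the uORF matches inside that ORF, in any frame, by all the uORF matches. Set aside results of 0.3 upward, apply your conservation criteria, and look through protein entries and splice variants for widespread fusions.

Excluding every such fusion could distort the very category you care about. The family known to be regulatory despite fusion in roughly a quarter of records sits upstream of a metabolic enzyme, S-adenosylmethionine decarboxylase. Yet suspected fragments can give the same fraction, so widely fused and borderline candidates remain unresolved.

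Build your list from conserved candidates below 0.3, and report the enrichment with and without the unresolved genes.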